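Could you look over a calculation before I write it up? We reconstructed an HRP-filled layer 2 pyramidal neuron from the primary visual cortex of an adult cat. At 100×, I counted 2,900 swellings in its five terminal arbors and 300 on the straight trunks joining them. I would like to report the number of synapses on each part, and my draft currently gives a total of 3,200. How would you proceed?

Multiply the trunk count by 0.55 and the arbor count by 1. That gives about 165 and 2,900 synapses, or roughly 3,065 together. Almost all boutons in terminal clusters are synaptic, but close to half the swellings on connecting trunks are mitochondria-containing enlargements with no vesicles. Your draft total is only slightly high, but your trunk figure would be about 1.8 times too large.

First confirm that you assigned branched, bouton-rich axon to the arbors and straight, sparsely beaded axon to the trunks. Correct every trunk, myelinated or not. State your swelling sizes and counting threshold, because including the smallest probably affects the factor.

Repeat the trunk calculation with 0.4 and 0.7, and report 120 to 210 synapses. The underlying evidence is sparse, so that range may be too narrow. To check it, choose swellings across sizes, compartments and cells, and examine each in full by serial electron microscopy. Divide those with vesicles and a postsynaptic density by all examined, comparing cells before pooling.

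Finally, do not describe the trunk synapses as weaker just because they are fewer.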